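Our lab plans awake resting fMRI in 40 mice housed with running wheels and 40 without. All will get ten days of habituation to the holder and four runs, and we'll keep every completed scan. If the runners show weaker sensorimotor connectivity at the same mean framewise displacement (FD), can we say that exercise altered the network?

You would be treating equal averages as equal exposure to an artefact. Yet the same total can arrive continuously or in bursts, with different effects on a recording.

Runners might struggle in bouts while the others fidget steadily, so housing could change your images through behaviour. That is only a suspicion in mice, and it could mimic or hide plasticity.

In humans, mean FD leaves out reproducible differences in spikiness, spectrum and autocorrelation, so check these before making your claim. Compute them alongside magnitude, average over runs, standardize, and compare housing groups on the principal components. Covary several, trying five first. Then test by permutation whether motion features predict residual connectivity, adding components if they do, and report the exercise effect under both this adjustment and mean FD alone.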